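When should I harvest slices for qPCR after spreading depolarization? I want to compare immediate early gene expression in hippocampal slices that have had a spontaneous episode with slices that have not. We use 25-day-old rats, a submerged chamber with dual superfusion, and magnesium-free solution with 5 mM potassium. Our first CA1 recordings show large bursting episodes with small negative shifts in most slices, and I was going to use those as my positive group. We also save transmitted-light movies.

Submerged rat slices in this solution mostly produce seizure-like events (SLEs) and little or no spontaneous spreading depolarization (SD), even when young and superfused on both sides. Your positive group is probably an SLE group, and no harvest time will correct that. Work through these steps first.

1. Choose a preparation that gives SD. This matters most. Mouse slices in your chamber should give it about 80% of the time, but only about 20% with flow above alone. If you need rats, use a true interface chamber, or focal potassium if triggered SD is acceptable. Otherwise, study SLEs, which you can expect in about three quarters of your slices.

2. Run 350 μm horizontal slices at 32°C and, if submerged, 5–7 mL/min. Record for a full hour, because first events in mice take around 35 minutes.

3. Move the electrode to CA3, where SD usually begins. In mice, expect only about half of the waves to reach CA1.

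4. Classify by DC shift and optical spread, since both events start with similar bursts. In mice, SLEs are trains above 1 Hz lasting around 40 seconds, with a shift near −0.7 mV and a nearly simultaneous 2–4% brightening across subfields. SD gives about −3 mV and roughly 15% brightening that travels at 3–4 mm/min. Set cutoffs from your own distributions.

5. Score both events in every slice. Mouse slices with SD tend to have about half as many SLEs, which could itself affect gene expression.

6. If your rats show no SD, run mouse slices as a positive control. Zero events in n slices gives a 95% upper bound near 3/n, or higher with clustering by animal.

These rates come largely from one laboratory, so pilot them. Then run a harvest time course from confirmed SD onset, sampling the region the wave crossed, with controls matched for time in solution.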